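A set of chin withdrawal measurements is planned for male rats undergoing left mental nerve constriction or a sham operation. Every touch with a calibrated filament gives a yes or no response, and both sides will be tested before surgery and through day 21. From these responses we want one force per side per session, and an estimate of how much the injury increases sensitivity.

First make the threshold observable: train rats to rear and eat continuously from your fingers, and use filaments from 1.6 to 40 g. Thresholds during feeding average about 16–32 g, so forces capped at 15 g yield mostly negatives, which give only a lower bound.

Model withdrawal at force F as having probability Φ((log10 F − μ)/δ), where Φ is the cumulative normal. Fix δ at the mean log step, which for eight filaments is log10(40/1.6)/7 = 0.20. Responses near μ are most informative, so start at 8 g, descend after withdrawals and ascend otherwise. Fit μ to six responses around the crossing. The threshold is 10^μ.

Now let B be the shared baseline, and let i and u be the changes on the injured and uninjured sides. The gap is (B + u) − (B + i) = u − i. Hypersensitivity means that i is negative, yet a positive u creates a gap even when i is zero. After constriction, u can approach B itself.

Therefore estimate i and u separately and compare each with shams. Evidence for this rise is sparse, and your estimate of u checks it directly.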